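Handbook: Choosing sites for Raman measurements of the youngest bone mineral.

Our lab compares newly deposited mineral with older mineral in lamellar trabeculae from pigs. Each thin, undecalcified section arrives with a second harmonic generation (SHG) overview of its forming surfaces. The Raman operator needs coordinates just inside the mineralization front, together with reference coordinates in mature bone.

1. Do not take coordinates from the luminous border of the overview. Expect deep osteoid, with few fibrils and almost no mineral, to shine more strongly than mature bone, possibly because mineral reduces SHG. Points just inside that border could miss mineral entirely.

2. Obtain an X-ray fluorescence calcium map of the identical section, fine enough to resolve a few micrometers. The osteoid band is too narrow to locate from another slice.

3. Superimpose map and overview using osteocyte lacunae, because matching outer contours would force osteoid onto bone.

4. Mark the adjoining zone that has SHG but negligible calcium as probable deep osteoid, and place the front where calcium rises. Avoid a fixed offset, since the band, typically around 8 µm, varies and is sometimes absent.

5. Put young-mineral sites on the calcium rise and reference sites on its plateau. The gradient spans roughly 10 µm, so closer references would sample incompletely mineralized tissue.

6. Save and inspect every overlay. The brightness pattern has only modest support and needs confirming in our pigs.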